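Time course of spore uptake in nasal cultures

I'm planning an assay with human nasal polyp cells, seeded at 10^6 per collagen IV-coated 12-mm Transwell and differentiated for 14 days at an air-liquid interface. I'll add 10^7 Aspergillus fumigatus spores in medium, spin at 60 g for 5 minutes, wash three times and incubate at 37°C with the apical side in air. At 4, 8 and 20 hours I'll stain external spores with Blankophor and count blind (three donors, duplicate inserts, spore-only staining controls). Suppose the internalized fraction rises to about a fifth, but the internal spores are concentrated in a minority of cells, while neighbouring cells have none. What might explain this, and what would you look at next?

Blankophor binds fungal wall polysaccharides that it can reach, so a spore scored as internal is really one that failed to stain. Without any uptake, spores sheltered by mucus or wedged between cells could give patches of negatives. The spore-only controls cover intrinsically weak staining, but not shelter. However, this small dye should penetrate thin mucus, and swelling generally makes external spores easier to stain. Shelter would have to increase with time until it hid a fifth of the spores, within the outlines of particular cells. That is less likely than uptake, and confocal sections can distinguish the two.

The spin could conceivably injure patches of epithelium and make them permissive. Yet at 60 g, a spore presses with only roughly a piconewton, and a few millimetres of medium add roughly a couple of kilopascals for five minutes. Widespread injury is implausible under those loads.

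Uneven delivery also deserves thought. Ten spores are added per seeded cell, but washing may leave far fewer. If one per cell remains and a fifth enter, chance alone leaves roughly 82% of cells empty, with most positive cells holding one spore. Several spores in many of the positive cells would exceed that expectation, provided the inoculum was not clumped.

The likeliest reading is real uptake by a permissive subset of a mixed epithelium. Beating cilia and mucus limit contact, whereas nonciliated, incompletely differentiated or poorly polarized cells offer more accessible membrane and receptors. The next step is to compare counts per cell with a Poisson distribution, then take confocal stacks with markers for cilia, MUC5AC, keratin 5 and ZO-1, adding CD45 to exclude surviving polyp phagocytes. Mapping bound spores just after washing would separate selective attachment from selective engulfment. Actin or LAMP1 rings around unstained spores, and fewer such spores after cytochalasin D, would confirm active internalization.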